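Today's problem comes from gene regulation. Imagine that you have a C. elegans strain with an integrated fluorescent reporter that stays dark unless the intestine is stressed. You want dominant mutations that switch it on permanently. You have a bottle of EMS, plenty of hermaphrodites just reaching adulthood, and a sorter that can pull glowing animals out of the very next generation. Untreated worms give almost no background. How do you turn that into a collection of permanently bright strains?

Give the EMS to L2 larvae. Let those adults make eggs, bleach them, hatch the eggs without food, and then feed the larvae for about 16–24 hours at 20°C before treating them.

Why wait? EMS leaves a damaged base, and several rounds of replication may pass before it produces a mutation. You want those rounds to occur in the parent's germline. Treat an adult, and they may occur in the embryo, where the gut can acquire a mutation that the germ cells never get. Your sorter collects that worm, and all its offspring are dark.

You might fear that so few germ cells would give huge families of identical mutants. But the same delay usually keeps those families small. Grow and sort separate pools, and count one line from each.

Now, the mosaic explanation is an inference, and the evidence is narrow, so check it with your reporter. Single the bright worms and ask what fraction of the fertile ones have bright progeny. If that fraction is low, treat earlier.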